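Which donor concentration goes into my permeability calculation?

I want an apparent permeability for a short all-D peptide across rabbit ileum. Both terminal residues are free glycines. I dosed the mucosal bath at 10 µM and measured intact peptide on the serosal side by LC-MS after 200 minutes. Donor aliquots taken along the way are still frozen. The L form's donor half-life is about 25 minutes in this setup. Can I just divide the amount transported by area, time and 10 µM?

That could understate permeability about threefold, because your donor concentration probably fell. Terminal glycines are achiral, and nearby D-residues do not reliably shield them from brush-border enzymes.

For a first estimate, give the D peptide twice the L half-life, which makes 50 minutes. The fraction left at the end is f = 2^(−200/50), about 0.06. With first-order loss, the average donor concentration is C0 × (1 − f)/(−ln f), about 3.4 µM. Then use Papp = amount transported/(area × time × average concentration), assuming negligible lag and back-flux.

Don't publish that estimate unchecked, since the twofold rule is thinly supported and experience elsewhere is mixed. Assay your frozen aliquots against standards from 0.1 to 12 µM, and replace time × average concentration with the measured area under the donor curve.

Include fragments trimmed at the N-terminus, the C-terminus and both. The leading product can differ from the L form's, so watching only the familiar one could hide cleavage. Your result will still be an apparent value, because peptide can also be degraded while crossing.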